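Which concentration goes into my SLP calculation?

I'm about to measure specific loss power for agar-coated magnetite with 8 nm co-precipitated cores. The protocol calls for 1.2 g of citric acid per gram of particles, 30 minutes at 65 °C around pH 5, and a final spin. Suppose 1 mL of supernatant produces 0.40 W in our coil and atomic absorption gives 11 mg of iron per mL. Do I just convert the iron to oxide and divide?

Doing that will understate your particles. This preparation commonly leaves something like half of the fluid's iron outside magnetic particles, even with an agar coating. Atomic absorption includes this paramagnetic iron, which contributes almost no heat. Divide by magnetic oxide mass instead. Here is one workable way to find it.

1. Take an accurately known volume of the same supernatant you will heat. Material from before the spin won't represent it.

2. Freeze it at 250 K in a magnetometer and record moment against field up to 5.5 T.

3. Subtract the diamagnetic signal of the water.

4. Fit the linear region at high field and read its intercept at zero field. This is the spontaneous moment, m₀, and it leaves out the paramagnetic contribution.

5. Calculate c = m₀/(σ × aliquot volume). For 7–8 nm cores, a working magnetization σ is 50 A·m² per kilogram of oxide, excluding the agar. If a 50 µL aliquot gave 2.0 × 10⁻⁵ A·m², c would be 8 kg/m³, or 8 mg/mL.

6. Calculate SLP = heating power/(c × heated volume). Your supposed 0.40 W would give 50 W/g. Converting all the iron to oxide would give about 16 mg/mL and only about 25 W/g.

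7. Check against the assay. The oxide is about 70% iron, so this example has 5.6 mg/mL of magnetic iron out of 11. Repeat with the lowest σ plausible for your cores. If magnetic iron still falls short, the choice of mass matters.

The SLP rises in proportion to the σ you assume, so print that value with your result. Without access to a magnetometer, label the atomic absorption version a lower bound. With access, report the number from step 6.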